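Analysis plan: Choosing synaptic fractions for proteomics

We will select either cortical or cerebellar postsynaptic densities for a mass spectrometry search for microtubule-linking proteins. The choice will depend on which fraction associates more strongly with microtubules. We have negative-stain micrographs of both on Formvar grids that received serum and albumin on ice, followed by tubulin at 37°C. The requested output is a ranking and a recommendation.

The ranking will wait for new grids. Film blocked only on ice can remain adhesive to microtubules at 37°C, so a fraction could rank first merely because its larger particles meet more stranded filaments. The size of this bias is unknown, which rules out a standard correction.

Both fractions will be rerun with an additional block before tubulin: 10% goat serum containing 1:100 protease inhibitors, for 15 minutes at 37°C, followed by a short rinse. Equilibrating in buffer would leave any newly exposed sites open.

Because support for this step is chiefly qualitative, we will first count microtubules per random field on empty grids. Unblocked grids must confirm assembly, cold-blocked grids will indicate our earlier background, and doubly blocked grids must be almost bare. Otherwise, we will extend warm blocking and recheck.

For each fraction, we will calculate the proportion of particles contacted minus the proportion for size-matched, identically blocked latex beads. Tubulin-only images will set the minimum particle size. We will recommend a fraction only if its excess is reproducibly higher.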